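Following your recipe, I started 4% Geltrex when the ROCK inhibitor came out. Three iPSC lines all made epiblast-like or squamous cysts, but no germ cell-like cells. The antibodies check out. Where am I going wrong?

My best bet is that the Geltrex went on too late. It should go on about 2 hours after seeding, while the ROCK inhibitor is still present. Waiting until 24 hours favours just the cysts you describe, whereas an early overlay gives irregular, mixed ones in which amnion-like cells induce germ cell fate in their neighbours. Morphology can't prove the cause, though three lines failing does point to the shared conditions.

1. Separate the two steps. Seed at 30,000 cells/cm² on a 1% Geltrex coat with 10 µM Y-27632. At 2 hours, gently change to medium containing both 4% Geltrex and 10 µM Y-27632, then withdraw the inhibitor 24 hours after seeding. Mix the Geltrex into ice-cold medium and renew it daily. The best interval isn't certain, so compare overlays at 2, 12 and 24 hours.
2. Density is the next suspect if the early overlay fails, because induction needs amnion-like and responsive cells close together. It is unlikely to rescue a late overlay, so try half, usual and double your seeding density with the 2-hour overlay in one line.
3. You could be missing rare cells, which often sit outside the neat cysts. Expect only a few percent on day 3. Fix on days 3 and 5, wash gently and image whole wells, including irregular clumps. Score SOX17/TFAP2C/NANOG triple positives, with ISL1 in a sister well.

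On the same plate, give two overlay wells 10 ng/mL BMP4 from day 1. If only those work, the endogenous signal is limiting, and you can simply keep the BMP4 if your experiment allows. If they fail too, test competence with the standard route through incipient mesoderm-like cells and BMP4-treated aggregates, ideally beside a proven line.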